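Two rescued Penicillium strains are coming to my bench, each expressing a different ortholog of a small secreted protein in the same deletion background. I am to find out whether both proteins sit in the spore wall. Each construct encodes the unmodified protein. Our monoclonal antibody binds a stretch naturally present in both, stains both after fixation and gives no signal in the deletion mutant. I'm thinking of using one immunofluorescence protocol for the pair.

Most people would fix both strains, apply the same antibody and compare the pictures, and that is right here.

I would hesitate if sharing an epitope meant engineering one into each protein. With small secreted fungal proteins, the same added tag at the same position can leave one ortholog active and disable the other. The disabled fusion can even turn up in the normal compartment, which is why a new fusion has to rescue beside its untagged counterpart.

But this epitope is part of both natural sequences. The living fungus makes, folds and secretes unmodified protein, and the antibody arrives only after fixation. Nothing has been added that could disturb an end, alter the charge, change processing or be shed. The proteins I'll be staining are the same ones that already rescue the mutant.

I'll harvest spores from both strains at the same age, run our usual staining protocol and image them with the same settings. Then I'll score wall localization for each ortholog directly.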